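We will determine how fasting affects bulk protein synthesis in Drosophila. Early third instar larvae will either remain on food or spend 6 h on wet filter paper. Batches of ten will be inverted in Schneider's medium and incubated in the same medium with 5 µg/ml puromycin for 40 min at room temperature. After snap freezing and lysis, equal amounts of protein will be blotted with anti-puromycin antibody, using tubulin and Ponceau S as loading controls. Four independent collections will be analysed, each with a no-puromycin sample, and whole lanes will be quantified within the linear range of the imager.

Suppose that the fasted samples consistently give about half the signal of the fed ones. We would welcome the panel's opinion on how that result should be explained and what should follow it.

Let's start with what the fasted tissue meets during labelling. Schneider's medium contains amino acids and sugar, so we are refeeding it for 40 minutes, and TOR signalling can respond within that time. Could that erase the effect? It would need to restore translation almost completely and early in the incubation, whereas six hours of fasting also lowers insulin signalling and ribosome production, whose consequences reverse more slowly. More decisively, we still see a twofold gap. Refeeding would tend to narrow that gap, so it cannot readily explain it.

Next, could fasted tissue simply take up less puromycin? Delivery would have to fall by roughly half. Inversion exposes both groups directly to the same bath, bypassing feeding, and the fasted tissues are no thicker, so that is unlikely. Faster degradation of labelled peptides could contribute, but would have to remove about half the label within this short pulse to account for everything.

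We should therefore read the result as fasting reducing bulk protein synthesis, to about half per unit protein under these assay conditions. The reduction in the intact larva may be somewhat larger. The likeliest explanation is reduced insulin and TOR signalling, with less translation initiation and ribosome production. Next we would run a fasting and refeeding time course, blot for phospho-S6K and phospho-4E-BP in directly frozen larvae, and use polysome profiles as an independent readout. Testing whether Rheb expression blunts the fall would then address whether TOR is responsible.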